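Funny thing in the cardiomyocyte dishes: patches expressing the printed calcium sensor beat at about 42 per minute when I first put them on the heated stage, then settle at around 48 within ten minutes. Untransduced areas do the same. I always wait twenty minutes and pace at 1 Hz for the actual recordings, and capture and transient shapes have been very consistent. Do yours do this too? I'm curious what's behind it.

That is normal behaviour for cultured cardiomyocytes, and it is almost certainly the dish warming back up. A dish can lose a degree or more between incubator and microscope, and spontaneous rate is very sensitive to temperature because the channel gating and calcium cycling that set it both speed up with warmth. Going from 42 to 48 beats per minute is about 14%, which a couple of degrees could explain, and ten minutes is a typical time for a dish to equilibrate.

Two other things can contribute a little:

- Bicarbonate-buffered medium loses CO2 in transit, so its pH shifts and then recovers if your stage is gassed.
- Moving the dish or changing the medium can briefly disturb the rhythm.

Since untransduced areas do the same, there is no reason to suspect the sensor or the printing. If the monolayer is continuous, the patches and their surroundings are probably following the same pacemaker anyway.

Your routine already deals with it. Twenty minutes is comfortably past the settling period, and 1 Hz is far enough above the spontaneous 0.8 Hz to take over the rhythm, as your consistent capture and transients show. I wouldn't change anything.

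If you'd like to satisfy your curiosity, put a fine thermocouple in a spare dish of medium and give it the usual trip to the stage. Its temperature should level off over about the same ten minutes as the beat rate.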